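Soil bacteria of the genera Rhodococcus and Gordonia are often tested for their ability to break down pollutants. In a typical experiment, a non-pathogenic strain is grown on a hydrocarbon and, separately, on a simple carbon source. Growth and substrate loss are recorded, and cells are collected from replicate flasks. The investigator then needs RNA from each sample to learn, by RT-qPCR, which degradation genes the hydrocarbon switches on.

**1. These bacteria have tough, waxy envelopes. Why not smash them with steel beads?**

Recovery is erratic, and most of the RNA that does emerge is damaged, probably by shear. More force or extra guanidinium does not rescue it. Whether fine glass or zirconia beads do better would need separate checking.

**2. What should be done instead?**

Use far more lysozyme than usual. Incubate about 10 mg of cells, freed of medium, in 100 µL of a 40 mg/mL solution at 37 °C for a full hour, leaving out detergent. Follow with the lysis buffer and remaining steps of a silica column kit, then DNase. Expect intact RNA from nearly every sample. Both stages matter, because a short, weak digestion can fail, and TRIzol in place of the column usually does.

**3. How can the investigator tell that it worked?**

A gel should show separate 23S and 16S bands at an intensity ratio around 1.4–1.5, and controls without reverse transcriptase should show negligible amplification. Validation across laboratories and kits is lacking, so try each substrate class beforehand.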